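Dear colleague,

Thioflavin T can stay almost dark in a tube full of amyloid fibrils when they have grown with an amphipol polymer. The polymer possibly coats the grooves where the dye sits, so aggregation seems inhibited until someone uses an electron microscope.

Similarly, some antibody fragments attach to single HIV envelope subunits but not to the closed assembly of three, probably because adjacent subunits cover their site. In both cases, something present escapes its probe.

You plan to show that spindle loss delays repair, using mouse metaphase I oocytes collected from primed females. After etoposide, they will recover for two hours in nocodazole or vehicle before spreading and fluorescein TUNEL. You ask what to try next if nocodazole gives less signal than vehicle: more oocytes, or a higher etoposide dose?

Your measurement also depends on access, and whichever sample offers least will be undercounted most. The breaks are your fibrils, the enzyme your probe, and rearranged chromatin probably your obstruction. More oocytes would only make a false impression of faster repair more precise, and more etoposide wouldn't test access.

Damaged bivalents recovering without microtubules become disorganised, and TUNEL can sink below vehicle although damage remains. Drug-only and immediate post-damage controls can look perfectly sound, because the change takes both damage and recovery without a spindle.

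First re-examine the recovered spreads for loss of cruciform shape, and describe any accompanying drop as probable under-detection. That alone won't prove delayed repair, so next run alkaline comets on undamaged, freshly damaged and recovered oocytes in both media.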